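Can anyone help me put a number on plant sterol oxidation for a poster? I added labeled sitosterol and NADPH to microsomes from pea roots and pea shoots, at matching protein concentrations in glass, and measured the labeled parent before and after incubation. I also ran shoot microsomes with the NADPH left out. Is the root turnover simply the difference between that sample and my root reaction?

No, that entire difference could arise without oxidation. Recovery of hydrophobic substrates can shift by tens of percentage points from one microsome preparation to the next, although both sit in glass with equal protein. Put root parent recovery on the poster, say that turnover is undetermined, and omit any ballpark figure.

Support for this comes from limited drug work, so check your sterol directly. Incubate replicate root samples with and without NADPH, then take 100 × (parent without − parent with) / starting parent. A difference within the scatter remains unresolved.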